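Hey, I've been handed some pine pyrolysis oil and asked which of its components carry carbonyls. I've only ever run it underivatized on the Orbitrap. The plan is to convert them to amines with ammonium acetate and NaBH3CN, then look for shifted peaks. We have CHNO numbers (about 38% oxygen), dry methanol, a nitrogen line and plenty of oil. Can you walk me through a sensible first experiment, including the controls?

Start with about 20 mg of oil and a large excess of unlabeled ammonium acetate, since pine oil has little native nitrogen to confuse things. Total oxygen doesn't give you carbonyl content, but these oils typically contain 3 to 6 mmol/g, so budget for 0.1 mmol.

Homogenize the oil and dissolve it in 2 mL of dry methanol with 150 mg of ammonium acetate, about 20 equivalents, to favor primary amines. Add 20 mg of NaBH3CN, flush with nitrogen, cap and stir at room temperature. Run duplicates and sample at 4, 24 and 72 hours. Work in a hood, particularly when acidifying, which releases HCN and hydrogen, and collect the waste as basic cyanide waste.

Alongside, run oil in methanol alone, oil with only ammonium acetate, oil with only reductant, and reagents without oil. These reveal aging and acetals, imines and adducts, simple reduction, and background, respectively. Add a vial spiked with a known ketone, such as acetovanillone, to check conversion in the matrix.

Dilute aliquots with water to below 5% methanol, load onto conditioned polymeric reversed-phase cartridges, wash with water and elute with methanol. Small polar amines can break through, so keep the washes. Run positive and negative ESI at around 10 to 50 µg/mL and a resolution of at least 100,000.

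Each aminated carbonyl gains NH3 and loses O, a shift of +1.0316 Da between neutral formulas, while reduction to the alcohol adds 2.0157 Da. Accept products that have a plausible precursor and are absent from the controls. Amines ionize far better than their parents, so intensities won't give you abundances.

If conversion is poor, try longer or warm to 40 °C. If secondary amines or browning dominate, as can happen with reactive aldehydes, switch to oximation with hydroxylamine, which adds 15.0109 Da per carbonyl.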